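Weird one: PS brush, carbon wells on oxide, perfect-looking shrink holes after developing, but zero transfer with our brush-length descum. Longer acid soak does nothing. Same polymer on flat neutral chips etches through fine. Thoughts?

My bet is a PS plug under each hole. A brush that makes carbon PS-wetting can leave oxide PMMA-wetting. PMMA blocks then coat the floor and their PS blocks pile up above, so the cylinder stops tens of nanometers short. Acid can't remove PS, and your neutral flats wouldn't form that plug.

- Run descums at 2, 5 and 10 times your usual length, then etch, strip and look for oxide pits. Use biased, low-pressure oxygen plasma to limit widening, and check that enough mask survives.
- If the holes widen too much before opening, try a neutral floor while keeping the walls PS-wetting, or a thinner fill. Your floor's wetting is uncertain, so first anneal lamellar PS-b-PMMA, 1.25 periods thick, on brushed and bare oxide. Holes on both mean it's PMMA-wetting.
- If extra descum does nothing, cross-section a well to measure the plug and check for leftover carbon or a cylinder broken higher up.

Etch an empty, unbrushed template alongside, since failure there implicates the well opening or oxide etch.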